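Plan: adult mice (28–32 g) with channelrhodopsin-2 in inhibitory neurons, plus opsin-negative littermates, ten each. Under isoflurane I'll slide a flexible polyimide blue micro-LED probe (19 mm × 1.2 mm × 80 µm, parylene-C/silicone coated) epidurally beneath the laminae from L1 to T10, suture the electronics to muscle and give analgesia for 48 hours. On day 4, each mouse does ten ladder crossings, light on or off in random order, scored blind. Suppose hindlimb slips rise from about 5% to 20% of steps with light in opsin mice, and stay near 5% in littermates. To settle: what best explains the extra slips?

The probe occupies 80 µm of a canal roughly 1.5–2 mm deep, so mild compression or inflammation on day 4 is conceivable. However, that injury would persist with the light off and affect both genotypes, whereas slips stay near 5% except in illuminated opsin mice. Compression cannot switch on and off between randomised crossings. The littermates also make heating or visual distraction unlikely, and random order guards against fatigue and learning.

The extra slips are best explained by channelrhodopsin activating inhibitory neurons in the lumbar cord beneath T10–L1, transiently disrupting the sensory feedback or motor output needed for accurate hindpaw placement.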